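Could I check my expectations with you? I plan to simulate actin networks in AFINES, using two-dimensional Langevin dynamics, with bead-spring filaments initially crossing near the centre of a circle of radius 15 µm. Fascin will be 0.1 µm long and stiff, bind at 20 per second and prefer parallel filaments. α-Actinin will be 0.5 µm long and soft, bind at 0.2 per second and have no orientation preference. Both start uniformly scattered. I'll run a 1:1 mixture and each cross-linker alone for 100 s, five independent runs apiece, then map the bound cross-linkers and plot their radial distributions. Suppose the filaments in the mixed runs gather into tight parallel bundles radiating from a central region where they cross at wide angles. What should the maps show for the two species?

My first expectation is that the two will sort, with fascin along the radiating bundles and α-actinin in the centre. Fascin needs closely spaced, nearly parallel filaments, which the arms provide, and each bound fascin holds its neighbourhood at the right spacing for the next. Wide-angle crossings suit it poorly, whereas a long, soft linker with no orientation preference can bridge them easily.

What could undo that is the hundredfold difference in binding rate. Might fascin take over before α-actinin has had a chance? At 0.2 per second, though, an α-actinin within reach of a filament binds in roughly 5 s, so 100 s allows about twenty such waiting times. Fascin's head start also counts mainly in the parallel stretches, leaving the crossings available. By zipping the arms to about 0.1 µm spacing, it makes them less favourable for a 0.5 µm linker. The rate difference should therefore reinforce the sorting, although α-actinin is soft enough that some will still bind in the arms.

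So the first expectation holds. The maps should show an α-actinin-rich core with fascin-rich spokes. Per unit area, bound α-actinin should peak near the centre and fall away, while fascin should be shifted outward, extending along the bundles. The single-species runs will show how much of each profile comes from the starting geometry, and in the mixture the fascin share of bound cross-linkers should rise with radius.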